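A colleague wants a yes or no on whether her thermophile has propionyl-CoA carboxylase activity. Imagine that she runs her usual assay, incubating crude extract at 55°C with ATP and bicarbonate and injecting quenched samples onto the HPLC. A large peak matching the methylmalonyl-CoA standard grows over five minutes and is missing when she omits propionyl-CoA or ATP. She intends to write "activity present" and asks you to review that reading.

Her reading holds. The time for caution is when a hot assay of thermophile extract shows little or no thioester, because a CoA-based readout misses any product released as free acid. Such a result needs a recovery check with added methylmalonyl-CoA before anyone calls the enzyme absent. Her chromatograms, however, show a clear product peak that depends on the substrates, and that is enough to demonstrate activity. Any unseen loss could only mean that more product was made. She should report the activity as present on her HPLC evidence.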